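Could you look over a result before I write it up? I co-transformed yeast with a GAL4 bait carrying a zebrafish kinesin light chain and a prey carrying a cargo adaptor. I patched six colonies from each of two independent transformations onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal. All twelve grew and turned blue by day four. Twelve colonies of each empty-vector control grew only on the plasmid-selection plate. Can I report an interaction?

A hasty verdict of "too few colonies" would discard a sound result. Small samples mislead when a real interaction activates the reporters in only a minority of co-transformants, because six picks can miss every responder. Blank or sporadic patches would therefore call for scoring 50–100 colonies individually. Every one of yours responded, in both transformations, and both controls were clean, so that problem is absent. Go ahead and report a two-hybrid interaction, giving 12/12 for the pair and 0/12 for each control, along with the medium and scoring day.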